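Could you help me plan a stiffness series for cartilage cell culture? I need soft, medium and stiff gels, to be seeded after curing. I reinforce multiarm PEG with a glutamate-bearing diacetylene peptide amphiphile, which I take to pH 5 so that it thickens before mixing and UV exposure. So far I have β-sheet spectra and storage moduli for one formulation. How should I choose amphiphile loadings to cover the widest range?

Settle the curing pH before the loadings, because it may cap your whole range. Acid promotes assembly by suppressing charge, but it can reduce polymerization, probably by shifting the diacetylenes out of their reactive geometry. Your β-sheet spectra cannot rule that out.

Make 5 mM solutions without added salt at pH 5, 7 and 9. Treat pH 7 as the leading candidate even if it stays runny. Record spectra between 30 seconds and one hour of irradiation, integrate absorbance over 400–700 nm, and refine around the pH with the largest signal. Support for a neutral optimum is narrow, so let your spectra decide.

Bring every component to that pH. Begin with 50 mM amphiphile in 10% PEG, adding the cross-linker last, preferably a cationic one. Once the matrix sets, irradiate under mineral oil until the slowest sample's modulus plateaus. Then vary the loading to build your series.

Assign the soft, medium and stiff labels only after soaking the gels in culture medium, since a day in saline can lower stiffness severalfold.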